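After two days of eating moth eggs, a small predatory bug shows little interest in caterpillars, even with nothing else on offer. A bug kept on caterpillars throughout eats far more of them. The first is probably getting by on reserves from its richer meals.

Bacteria may carry leftovers too. A doubling or two out of an overnight culture, a treatment can raise a gene's RNA with no apparent rise in its protein, possibly because the untreated comparison cells still hold that protein from the night before. In each case, the measurement seems partly to record an earlier environment.

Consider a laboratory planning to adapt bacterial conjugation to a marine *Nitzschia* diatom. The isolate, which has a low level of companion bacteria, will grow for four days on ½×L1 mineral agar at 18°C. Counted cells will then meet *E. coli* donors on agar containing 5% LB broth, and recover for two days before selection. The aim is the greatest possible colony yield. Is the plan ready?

It is careful about the test, but takes the recipients' earlier nourishment for granted. Organisms do not start afresh when transferred to a new dish. The four days on mineral agar are this experiment's previous meal, or its overnight culture. If they leave the diatoms poorly prepared, the laboratory could wrongly decide that its isolate is a reluctant recipient.

There is a specific reason to check. In the diatom *Phaeodactylum tricornutum*, adding 5% LB to the growth agar roughly doubles both the harvest and the colonies obtained from equal cell numbers, even with a few bacteria present. The mechanism is unsettled, and *Nitzschia* may respond differently. The first run should therefore divide one stock between plain plates and plates with 50 mL LB per litre. After four days, count both harvests, examine them for bacterial overgrowth, and mate equal numbers in triplicate with one donor preparation before choosing a medium.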